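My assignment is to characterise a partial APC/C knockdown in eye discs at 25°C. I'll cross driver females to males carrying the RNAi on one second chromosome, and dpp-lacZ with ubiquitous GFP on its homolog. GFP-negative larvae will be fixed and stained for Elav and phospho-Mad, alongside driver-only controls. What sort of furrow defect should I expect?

Seeing a reporter beside a partial loss of function, I wonder about interaction, since probes can affect impaired and healthy tissue differently. A calcium sensor can strengthen mutant heart tissue while slightly weakening normal tissue. With this knockdown, dpp-lacZ can make a furrow that would have stalled fail to appear.

For that, the reporter must be in the developing disc. Male flies have no meiotic crossing over, so each larva receives either the RNAi chromosome or the GFP-marked reporter chromosome. My GFP-negative larvae have no reporter, and the antibodies only meet fixed tissue.

I therefore expect the knockdown's own phenotype, probably a furrow that forms but advances poorly, depending on RNAi strength. I'll run the cross as written and read posterior medial photoreceptors as evidence of initiation.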